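Dissecting out a crab's hormone stores before and after a molt is supposed to reveal how much hormone it has released. But one hormone is packed into small patches that are easily left behind. The assay can then report an almost empty organ, when the contents simply never reached the tube.

Soil chemists lose material by being thorough. After separating minerals in a dense salt solution, they often rinse away the salt, and some organic carbon goes too, probably dissolved or dispersed. In both trades, getting the sample ready removes a distinctive share of what was to be measured.

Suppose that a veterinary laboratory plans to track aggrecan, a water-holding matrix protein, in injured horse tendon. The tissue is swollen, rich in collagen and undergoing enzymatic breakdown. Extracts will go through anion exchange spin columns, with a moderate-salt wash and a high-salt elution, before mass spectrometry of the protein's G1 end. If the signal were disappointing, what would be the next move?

The wash could be sorting the target as well as cleaning it, in which case a stricter wash would not help. These columns grip aggrecan by its charged sugar chains, and enzymes can snip G1 away from them. The freed end resembles the crab's lost patch, and the wash would bear it off like soil carbon. A tendon full of fragments might seem to contain little G1.

In human aortic aneurysms, high-salt fractionation enriches this family of proteins only about threefold, and G1 signal ends up lower than in the crude extract. Whether tendon behaves that way needs checking, and fortunately a wash is easy to save. The laboratory should keep extract, flow-through, wash and eluate, remove the sugars and digest them identically, then compare G1 peptides on their own at equal loading. An antibody blot should reveal any escaped fragments. For total extractable G1, it should use the extract that never touched the column.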